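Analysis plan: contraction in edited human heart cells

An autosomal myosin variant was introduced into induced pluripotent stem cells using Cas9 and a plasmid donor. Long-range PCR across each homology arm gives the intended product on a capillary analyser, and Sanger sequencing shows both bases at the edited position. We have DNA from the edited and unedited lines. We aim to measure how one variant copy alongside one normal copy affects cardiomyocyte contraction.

Count copies by digital PCR before differentiating the cells. Junction products, like Southern fragments, report only local structure. A larger tandem duplication retaining a normal copy could give the same products and a mixed trace.

Assay a shared sequence beside the variant against an unlinked reference, and calculate 2 × (target/reference in edited cells) ÷ (target/reference in unedited cells). Use allele-specific probes to obtain the normal-to-mutant ratio. Accept clones with two copies at 1:1. Three copies at 2:1 indicate an extra normal copy, so hold such clones for genome sequencing.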